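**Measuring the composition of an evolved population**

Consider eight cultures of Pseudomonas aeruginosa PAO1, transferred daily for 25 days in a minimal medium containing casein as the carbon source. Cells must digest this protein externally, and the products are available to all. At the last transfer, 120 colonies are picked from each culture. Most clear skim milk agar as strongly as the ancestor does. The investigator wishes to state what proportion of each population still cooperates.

Clearing demonstrates the endoprotease LasB, which does only part of the digestion. The aminopeptidase PaAP is also needed, and its production requires RpoS. An rpoS mutant therefore looks normal on milk yet exploits producers. Such cells may make up as much as one in four.

Replicate each colony at 37°C onto three agars, including wild-type, lasR and rpoS controls. Treat marginal growth as negative.

| Agar | Reading time |
|---|---|
| Quarter-strength LB, 4% skim milk | 18 hours |
| M9, 0.1% adenosine as sole carbon source | 48 hours |
| Ammonium-free M9, 0.5% sodium pyruvate, 0.5% N-acetyl-L-glutamate (NAG) | 24 hours |

Only triple positives are provisional cooperators. Halo formers that fail on NAG are rpoS-type cheaters, while those failing only on adenosine are intermediates. Isolates negative on both milk and adenosine are also cheaters. Retest anything else.

The NAG test rests on few lineages and can miss partial mutants. Verify a sample of every class, cooperators included, by sequencing and casein assays. A true cheater grows badly by itself but outgrows a cooperator when rare.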